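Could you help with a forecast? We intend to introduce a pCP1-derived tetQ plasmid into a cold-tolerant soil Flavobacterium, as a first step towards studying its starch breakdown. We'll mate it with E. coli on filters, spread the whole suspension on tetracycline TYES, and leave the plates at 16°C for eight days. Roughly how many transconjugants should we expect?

I can't give a number for an untested isolate, and your plates may not give one either. You would be using a drug to sort cells without knowing how completely it stops the unwanted ones. Any that slip past are added to the tally, so the tally may say more about the sorting than about the event you care about.

If your untransformed soil organism can grow on those plates, you'll overestimate transfer, and might declare the strain tractable when it has taken up nothing.

My suspicion comes from F. psychrophilum. On tetracycline TYES it can form hundreds of colonies by days 6–7 even after mating with a donor that lacks the plasmid. Swapping tetQ for aac(6′)-aph(2″) gives real transconjugants there in 3–4 days on 10 µg/mL gentamicin, with an empty control. The background is unexplained, and tetracycline works in some other Flavobacterium experiments, so yours could go either way.

Add a plasmid-free mating with identical cell numbers and plates, and follow both daily for all eight days. Restreak candidates and extract their plasmid. If the two matings give similar counts, try the gentamicin marker, first finding a dose that keeps your control clear.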